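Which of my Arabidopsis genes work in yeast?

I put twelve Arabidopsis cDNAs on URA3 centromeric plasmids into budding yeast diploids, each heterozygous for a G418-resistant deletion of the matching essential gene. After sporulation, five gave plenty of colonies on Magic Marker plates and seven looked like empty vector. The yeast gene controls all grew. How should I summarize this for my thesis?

Best answer: Dissect tetrads for all seven first, alongside both controls. Plating can miss roughly a third of real rescue, including partial rescue and even rescue by yeast's own genes. Your controls show only that strong rescue is detectable.

Grow spores nonselectively for a week, continuing until about fifteen wild-type spores carry plasmid. Recurring small or third survivors count if they resist G418, grow without uracil, and fail on 5-FOA. Call a negative only if none appear and both controls behave. That fraction rests on thin evidence and labs differ, so compare your own plating and dissection calls.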